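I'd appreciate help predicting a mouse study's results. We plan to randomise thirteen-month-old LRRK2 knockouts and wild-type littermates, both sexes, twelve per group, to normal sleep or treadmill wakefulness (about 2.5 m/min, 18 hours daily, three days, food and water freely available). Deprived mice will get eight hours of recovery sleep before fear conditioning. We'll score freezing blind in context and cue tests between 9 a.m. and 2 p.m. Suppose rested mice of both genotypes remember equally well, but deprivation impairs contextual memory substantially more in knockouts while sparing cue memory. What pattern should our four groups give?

Freezing reports memory only if the groups are otherwise similarly inclined to stay still. LRRK2 loss might alter activity or anxiety, and treadmill mice experience exercise and stress as well as lost sleep. A constant genotype effect largely cancels when each deprived group is compared with its own rested controls, and a shared treadmill effect cancels when those two differences are compared. What would not cancel is a knockout-specific reaction to the treadmill.

To mimic the proposed deficit, that reaction would have to make knockouts substantially more active in the context test while leaving cue freezing intact. This is unlikely, since general hyperactivity should affect both tests, provided cue freezing is below ceiling. Pre-shock activity and pre-tone freezing provide direct checks. Fatigue could instead inflate freezing and conceal a deficit, but the pace is slow, despite totalling up to 2.7 km daily, and recovery precedes training.

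The eight hours of recovery could also shrink the deprivation effect. However, they are unlikely to erase three days of restriction, and both genotypes receive the same interval and testing window.

Under the stated supposition, rested wild types and rested knockouts should show similarly high contextual freezing. Deprived wild types should show a modest reduction, possibly too small to detect, and deprived knockouts should freeze clearly least. Cue freezing should be similar in all four groups. The defining result is a genotype-by-deprivation interaction for context, with no corresponding pattern for the cue.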